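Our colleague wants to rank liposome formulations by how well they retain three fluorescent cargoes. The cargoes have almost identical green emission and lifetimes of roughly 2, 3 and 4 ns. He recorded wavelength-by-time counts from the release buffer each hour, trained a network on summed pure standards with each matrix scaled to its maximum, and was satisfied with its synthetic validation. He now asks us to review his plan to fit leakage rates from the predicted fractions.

These counts arise as each cargo contributes its spectrum multiplied by its decay. One overall scale factor lets the network use slight spectral differences that real samples may not reproduce, so a leaking cargo could appear retained despite excellent synthetic validation. Before fitting rates, he should retrain. After summing the standards, he should remove dim channels with one fixed mask and divide every remaining decay by its own peak height, treating release samples identically. Support for this remedy is still thin, so he should compare both versions on real cargo mixtures of known composition.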